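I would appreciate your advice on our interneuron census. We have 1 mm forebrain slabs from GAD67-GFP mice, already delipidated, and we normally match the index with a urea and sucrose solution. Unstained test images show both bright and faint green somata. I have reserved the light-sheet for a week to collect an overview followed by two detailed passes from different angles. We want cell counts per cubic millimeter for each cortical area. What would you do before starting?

I would first supplement your solution with EDTP, sold as Quadrol, at 1 g per 99 g. Three passes will bleach GFP, and a week at room temperature dims it even with the laser off. Your faint somata could disappear from whichever areas come last. EDTP raises the starting brightness and slows the loss, although you should expect bleaching half-life to lengthen by only about a third, a figure that may differ after clearing.

Check the refractive index and pH, then soak the slabs in the dark at 25 °C until transparent, refreshing daily. One day is a starting guess for penetration. Use the supplemented solution for both the agarose and the chamber, since a plain bath would draw the additive out. Avoid stronger doses, which can change tissue dimensions and therefore your densities.

Evidence for week-long protection is thin, so rehearse with adjacent treated, untreated and pH-matched slices. Calculate retention as final divided by initial background-subtracted intensity, starting after equilibration. Image some regions only at the beginning and end to isolate storage fading. During the census, keep exposure low and finally revisit tile one.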